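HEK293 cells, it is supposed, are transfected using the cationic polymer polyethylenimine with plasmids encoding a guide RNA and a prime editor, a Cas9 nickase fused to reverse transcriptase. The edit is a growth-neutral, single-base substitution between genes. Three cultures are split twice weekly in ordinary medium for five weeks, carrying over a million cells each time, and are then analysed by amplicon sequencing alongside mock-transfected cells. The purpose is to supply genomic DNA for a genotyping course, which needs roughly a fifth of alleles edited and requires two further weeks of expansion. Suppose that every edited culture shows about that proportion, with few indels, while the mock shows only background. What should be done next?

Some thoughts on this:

What matters for the course is whether a fifth of alleles at five weeks will still be a fifth at seven. An editing percentage measured a few days after transfection can move, because the editor is still active and transfected cells may grow more slowly. Our cultures, however, have been through about ten splits and roughly thirty doublings. That dilutes nonreplicating plasmid around a billionfold, and ordinary medium gives rare integrants no advantage. Further editing should be negligible, and the substitution is now inherited with the chromosome.

Could the proportion wander by chance? With a million cells carried over and a fifth of alleles edited, the sampling error per split is about the square root of 0.2 times 0.8 divided by a million, or 0.04 percentage points. Four more splits bring that to about 0.08 points. Even if the effective population were ten times smaller, the class would never notice. Selection is no more worrying, since the edit is growth-neutral, any transfection toxicity is long past, and three separate cultures agree.

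We might also wonder whether the sequencing reflects genomic alleles. The guide plasmid carries the edit in its short template, but it has been diluted away and would not normally contain both genomic primer sites. The mock shows that polymerase and sequencing errors are far below the signal, and a single substitution with few indels leaves little scope for biased amplification. HEK293 cells are aneuploid, so a fifth of alleles need not mean a fifth of cells, but the course receives pooled DNA, and allele fraction is exactly what we measured.

We can be confident that the proportion will hold, so we should go ahead as planned, expand the cultures for the two further weeks and extract the genomic DNA for the course.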